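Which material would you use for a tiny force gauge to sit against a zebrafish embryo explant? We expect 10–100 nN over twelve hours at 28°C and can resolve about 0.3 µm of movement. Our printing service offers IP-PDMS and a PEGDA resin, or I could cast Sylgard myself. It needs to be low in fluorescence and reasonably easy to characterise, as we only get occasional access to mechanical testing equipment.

I'd cast Sylgard 184. It has very low fluorescence, barely swells in medium, and can be characterised using a larger piece from the same batch.

1. Aim for about 5 nN/µm, so that 10–100 nN gives 2–20 µm of movement.
2. Mix at 10:1, spin a 30 µm film over a release layer and cure overnight at 65°C. A cantilever cut 200 µm wide and 750 µm long is about right, assuming a modulus of 1.5 MPa.
3. Get the actual modulus by hanging small weights from a strip cured alongside it. Measure each gauge's thickness and the distance from anchor to contact, since both enter cubed. Check a few directly in medium when you have equipment access.
4. Wash in ethanol, dry fully, passivate with Pluronic F-127 if the explant should only push, and equilibrate overnight in medium at 28°C.
5. Keep an unloaded gauge in view to track drift, and check for return to zero after removing the explant to reveal creep.

IP-PDMS is better if you need a cradle or another 3D shape, but it is usually several times stiffer and fluoresces in blue and green, so test it in your channels first. Slender IP-PDMS beams anchored at both ends also need direct calibration in liquid, since dry testing can overestimate their stiffness severalfold and calculation from the modulus can underestimate it. I'd choose PEGDA only if low adhesion is essential, as swelling complicates calibration.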